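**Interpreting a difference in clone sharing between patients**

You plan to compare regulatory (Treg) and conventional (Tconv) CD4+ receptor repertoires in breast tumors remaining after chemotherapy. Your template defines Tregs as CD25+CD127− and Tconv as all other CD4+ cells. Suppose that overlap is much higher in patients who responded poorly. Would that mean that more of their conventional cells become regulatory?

**Possible problem:** Your Tconv gate includes CD25+CD127+ cells. In breast tumors, these can resemble activated Tregs and share their clones, raising measured overlap when counted as conventional.

**Check:** Collect them as a third population. Compare their FOXP3, CCR8 and CTLA4 staining with Tregs and CD25− cells from the same tumor. Calculate each patient's overlap with them separate, then pooled into Tconv. A clear change means that the result depends on the gate. Neither resemblance nor sharing proves conversion.

**Action:** Report them separately, and count them as conventional only if they match the CD25− cells.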